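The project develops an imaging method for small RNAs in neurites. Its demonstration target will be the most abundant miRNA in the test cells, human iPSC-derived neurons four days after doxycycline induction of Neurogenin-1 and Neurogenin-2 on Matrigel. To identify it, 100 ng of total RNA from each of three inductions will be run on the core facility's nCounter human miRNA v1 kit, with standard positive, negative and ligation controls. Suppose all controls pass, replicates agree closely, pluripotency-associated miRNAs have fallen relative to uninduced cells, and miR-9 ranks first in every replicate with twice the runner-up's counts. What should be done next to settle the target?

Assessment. The target is defined by abundance, so the question is whether the highest count identifies the most numerous molecule. Residual stem cells are unlikely to have distorted the ranking, since pluripotency-associated miRNAs have fallen and miR-9 is a neural species. Matrigel is an equally improbable source of a dominant, reproducible neural signal. Random technical error is answered by three concordant inductions with passing controls.

Those checks do not establish that different miRNAs are counted with equal efficiency. Although nCounter avoids amplification, each miRNA must be ligated to a tag through its own bridging oligonucleotide and then captured by its own probes. Yield depends on sequence, and variants with altered 3′ ends can ligate poorly. Such biases largely cancel when one miRNA is compared across samples, but persist when different miRNAs are compared within a sample. They can readily exceed twofold and would recur in every replicate. The ligation controls only show that the chemistry worked on the control sequences.

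This matters here because there is a credible rival. Neurogenins drive rapid neuronal differentiation, which should strongly induce miR-124, whereas miR-9 is also characteristic of the progenitor state that these cells pass through quickly. Mature miR-124 has variable ends and could be undercounted. An early, fixed panel also cannot rank species it omits, although that is a smaller concern because the dominant neuronal miRNAs were characterised early.

The next step is therefore absolute quantification in the same three RNA preparations, before any imaging probes are ordered. RT-qPCR will cover miR-9, miR-124 regardless of its rank, and the next few highest-counting species, each read against a dilution series of its own synthetic RNA in carrier. A polyadenylation-based format will be used so that 3′ variants are included. The species with the most copies per nanogram becomes the target. It may still be miR-9, but the risk of a different winner is substantial, and a twofold lead in uncalibrated counts cannot exclude it.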